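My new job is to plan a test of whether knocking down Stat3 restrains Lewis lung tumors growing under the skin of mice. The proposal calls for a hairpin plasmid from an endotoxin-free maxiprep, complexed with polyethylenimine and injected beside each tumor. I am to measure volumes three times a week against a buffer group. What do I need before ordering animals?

If I rush, I will count every bit of slowing as knockdown, including whatever the preparation does alone. Empty pcDNA3.1 from the EndoFree kit slows established B16F10 melanoma on peritumoral injection, even below 0.1 EU/ml, while Triton X-114-extracted vector is nearly inactive. That is unproven for my tumor and backbone, so extraction is my starting point. I'll check it by running buffer against equal amounts of unextracted and extracted empty vector.

I need endotoxin-free solutions and TE-equilibrated Triton X-114. Each plasmid goes to 0.8 mg/ml in TE, gets sodium acetate (pH 5.2) to 0.3 M, and is vortexed with 0.03 volumes of detergent. I'll ice it for 15 minutes, hold it at 37°C for ten, spin for two at 400 × g at room temperature, and save the top layer. Three passes come before precipitation with 0.7 volumes of isopropanol and a 70% ethanol rinse.

Even extracted vector may be slightly active once complexed with polyethylenimine. I'll order enough mice to make polymer-complexed, identically extracted empty vector my main comparator.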